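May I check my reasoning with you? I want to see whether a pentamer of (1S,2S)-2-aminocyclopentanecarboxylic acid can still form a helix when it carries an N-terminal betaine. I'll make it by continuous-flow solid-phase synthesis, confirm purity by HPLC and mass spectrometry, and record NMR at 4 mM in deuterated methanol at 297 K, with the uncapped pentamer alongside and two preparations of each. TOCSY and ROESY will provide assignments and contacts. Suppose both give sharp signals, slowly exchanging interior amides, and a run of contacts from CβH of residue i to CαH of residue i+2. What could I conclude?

The contacts from CβH of residue i to CαH of residue i+2 are what catch my eye. They are characteristic of the 12-helix favoured by trans-aminocyclopentanecarboxylic acid oligomers, in which each carbonyl hydrogen-bonds to the NH three residues along. An extended chain would hold those protons too far apart, and a run of such contacts indicates a repeating fold. Slow exchange of the interior amides independently supports internal hydrogen bonding, while sharp signals argue against large aggregates supplying the contacts or protection.

I do pause over the methanol, since it competes for hydrogen bonds less effectively than water and generally favours short helices. Could it be responsible for your result? It may well add stability, but the five-membered rings already restrict the backbone to torsions suited to this helix, and methanol is a standard solvent for examining such foldamers. More to the point, you are asking whether the betaine prevents a fold that the parent can adopt. Both peptides are in the same solvent at the same concentration and temperature, so if the cap abolished that fold, you would see the contacts and protection disappear from the capped one. They persist. Behaviour in water would be a separate question, and your comparison doesn't depend on it.

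So your reasoning holds. You could conclude that the betaine-capped pentamer still forms a helix in methanol at 297 K, with the contacts expected of the same 12-helix as the uncapped pentamer, and that this is reproducible across two preparations. The ends may fray, as they usually do in so short a chain, and matching contact patterns need not mean identical helix populations. The N-terminal betaine is nevertheless compatible with the fold, which is what you set out to learn.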